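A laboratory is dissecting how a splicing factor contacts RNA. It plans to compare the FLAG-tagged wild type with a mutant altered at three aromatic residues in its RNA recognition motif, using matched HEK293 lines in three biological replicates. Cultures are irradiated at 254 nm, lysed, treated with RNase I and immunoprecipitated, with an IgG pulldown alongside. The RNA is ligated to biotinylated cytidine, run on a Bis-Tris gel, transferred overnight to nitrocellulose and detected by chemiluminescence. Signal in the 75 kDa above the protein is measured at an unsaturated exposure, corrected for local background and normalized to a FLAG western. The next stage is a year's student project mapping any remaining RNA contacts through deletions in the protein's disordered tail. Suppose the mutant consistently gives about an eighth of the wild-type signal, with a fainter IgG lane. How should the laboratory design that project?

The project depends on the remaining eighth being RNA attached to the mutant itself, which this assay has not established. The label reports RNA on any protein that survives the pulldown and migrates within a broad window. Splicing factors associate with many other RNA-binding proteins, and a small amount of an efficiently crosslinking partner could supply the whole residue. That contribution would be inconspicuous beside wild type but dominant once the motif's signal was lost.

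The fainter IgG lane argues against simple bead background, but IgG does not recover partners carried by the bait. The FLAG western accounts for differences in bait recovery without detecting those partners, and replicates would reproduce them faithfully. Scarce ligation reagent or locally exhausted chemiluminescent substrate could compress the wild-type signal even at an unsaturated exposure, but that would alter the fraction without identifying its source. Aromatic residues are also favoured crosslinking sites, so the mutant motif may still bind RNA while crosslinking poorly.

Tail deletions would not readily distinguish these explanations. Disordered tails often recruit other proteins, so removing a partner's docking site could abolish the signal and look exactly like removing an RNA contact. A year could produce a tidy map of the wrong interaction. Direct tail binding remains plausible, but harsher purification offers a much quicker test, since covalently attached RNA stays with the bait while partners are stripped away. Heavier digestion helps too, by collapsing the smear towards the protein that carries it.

A loss under harsher purification would still be ambiguous, however, since it would also remove RNA that was never crosslinked. Has any control shown that the remaining eighth needs UV at all? None has, because IgG omits the bait and whatever it carries. Transfer is supposed to remove free RNA, and principle alone would not tell anyone how far it falls short. Experiments, though few so far, have found that some nitrocellulose products retain enough to give roughly a tenth of a crosslinked signal, which is close to the mutant's level.

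The project should therefore open with wild-type and mutant pulldowns from irradiated and unirradiated cells, run side by side on the same membrane product and quantified identically. If omitting UV leaves the mutant signal unchanged, the deletion series should be shelved, as there is no evidence of a second contact. If a reproducible UV-dependent component remains, denaturing recapture can establish whether it belongs to the factor. Only a component that passes both tests should be mapped through the tail.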